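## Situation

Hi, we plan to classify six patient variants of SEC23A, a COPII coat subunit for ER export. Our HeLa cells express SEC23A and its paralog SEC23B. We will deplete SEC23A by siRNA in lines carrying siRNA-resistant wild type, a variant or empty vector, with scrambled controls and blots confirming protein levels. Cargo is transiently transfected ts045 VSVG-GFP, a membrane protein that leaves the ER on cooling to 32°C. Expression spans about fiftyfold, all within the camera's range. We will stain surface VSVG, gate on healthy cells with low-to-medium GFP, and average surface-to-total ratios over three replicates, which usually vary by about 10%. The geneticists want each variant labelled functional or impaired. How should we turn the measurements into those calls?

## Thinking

The natural rule is to call a variant functional when its surface-to-total ratio matches wild type. That works only if cells lacking SEC23A perform measurably worse under the same conditions, which has not yet been shown.

Incomplete knockdown and unstable variants could confuse the comparison, but the blots will expose both. Transfection differences are partly handled by the ratio, and detector saturation is excluded by the stated camera range. Replicate variation of 10% is adequate for a large defect, so the question is whether a large defect will exist.

SEC23B remains present, and the two paralogs are known to overlap substantially in function. With little cargo, it and residual SEC23A may supply all the export capacity needed. Empty vector would then resemble wild type, and even a dead variant would be labelled functional. A large synchronous wave of VSVG could exceed that reduced capacity and reveal the difference. The low-to-medium gate may therefore remove exactly the cells in which SEC23A matters.

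There is a sound reason for the usual gate, since heavy expression can stress cells or saturate later transport steps regardless of genotype. Those effects, however, should also depress the ratio in wild-type rescue and scrambled controls. A deficit at matched high expression that wild type corrects would indicate SEC23A dependence. Masking at low load is a substantial risk, though not a certainty, and the fiftyfold range allows it to be tested without further transfections.

Retain the health gate, but keep all expression levels and plot the ratio in matched bins of total GFP. Using only the controls, fix the range in which empty vector falls well below wild type in every replicate, ideally by 30% or more, and wild type restores the scrambled level. Within that range, scale each variant from zero for empty vector to one for wild type, calculating uncertainty across replicates. Call it functional for VSVG export if it stays near wild type and clearly above empty vector, impaired if reproducibly below wild type, and indeterminate otherwise. If no bin separates the controls, the geneticists should receive no calls from this assay.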